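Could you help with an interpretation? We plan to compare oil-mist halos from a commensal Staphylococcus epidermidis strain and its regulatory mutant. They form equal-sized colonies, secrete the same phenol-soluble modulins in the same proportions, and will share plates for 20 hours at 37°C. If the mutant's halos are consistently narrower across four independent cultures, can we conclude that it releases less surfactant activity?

You would be inferring strength from distance, which misleads when one sample's molecules move more readily than another's. Among unrelated staphylococci, a very active colony can have an unimpressive halo, apparently because its peptides dissolve poorly and stay nearby.

That explanation needs a chemical difference between the secretions. Your strains release the same mixture onto the same agar, so neither has more mobile molecules, and halos are a reasonable way to compare them.

So yes, narrower halos would support reduced surfactant activity in the mutant. Photograph immediately after misting, measure from the colony's edge to the halo's edge, and report the difference with its variation among cultures.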